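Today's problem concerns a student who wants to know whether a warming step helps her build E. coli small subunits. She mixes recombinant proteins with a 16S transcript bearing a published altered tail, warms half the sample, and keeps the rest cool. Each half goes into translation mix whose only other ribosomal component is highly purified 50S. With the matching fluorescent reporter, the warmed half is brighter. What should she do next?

Most people would subtract a blank and compare the rates at which fluorescence rises, and here they would be right.

Think about when that comparison could mislead us. If native 30S subunits are present, perhaps to manufacture a ribosomal protein, they may also read a supposedly orthogonal reporter. Experience varies among laboratories, from no detectable reading to around a tenth of normal expression, so anyone using that arrangement should measure it locally.

Now look at what went into her tubes. The translation mix contributed only large subunits, and those cannot translate alone. Every working ribosome must therefore contain a small subunit that she built. She has no reason to redesign the binding site, and she can choose her pair for brightness.

She should repeat the two treatments with equal RNA input, assay them at the same temperature, and confirm that her usual blank lacking 16S stays flat. Then she divides the warmed sample's corrected slope by the cool sample's. A ratio reproducibly above one means that warming yields more small-subunit activity.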